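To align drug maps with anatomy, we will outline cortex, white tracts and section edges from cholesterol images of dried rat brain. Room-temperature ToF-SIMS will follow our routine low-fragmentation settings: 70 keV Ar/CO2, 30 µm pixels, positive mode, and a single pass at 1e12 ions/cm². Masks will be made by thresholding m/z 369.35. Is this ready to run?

These settings are justified by what they preserve, whereas thresholding depends on how many ions arrive. At a set dose, less breakage can be outweighed by poorer ejection or ionisation. With Ar/CO2, grey matter can be nearly blank, so your masks could classify it as bare slide and distort the alignment.

Please revise the beam choice, because milder desorption does not ensure a stronger image. Under your conditions, 40 keV C60 fragments more yet gives more m/z 369, possibly by sputtering more. Its performance in grey matter differs between laboratories, however, so begin with water clusters of about 20,000 molecules at 70 keV. Their lead on pure films and in negative mode doesn't settle your case. Compare the beams on a spare section at matched dose, averaging five areas each in cortex and corpus callosum, and require visible cholesterol throughout the tissue before setting thresholds.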